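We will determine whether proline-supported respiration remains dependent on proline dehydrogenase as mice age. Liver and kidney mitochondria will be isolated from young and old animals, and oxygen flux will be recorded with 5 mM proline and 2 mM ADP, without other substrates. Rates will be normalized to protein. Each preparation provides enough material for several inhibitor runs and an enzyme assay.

The primary outcome will be fractional inhibition, 1 − (treated rate/vehicle rate), at 2, 5 and 10 mM tetrahydro-2-furoic acid (THFA), which acts in both organs. Dose-dependent inhibition, confirmed by reduced enzyme activity in permeabilized mitochondria, will establish dependence for each tissue and age.

S-5-oxo will be secondary, with liver as its positive control. At 10 mM it inhibits liver respiration but leaves kidney virtually unaffected, so using it alone could misclassify kidney. Resistance to it will never override a THFA response. As this difference is not widely replicated, we will check it at matched doses.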